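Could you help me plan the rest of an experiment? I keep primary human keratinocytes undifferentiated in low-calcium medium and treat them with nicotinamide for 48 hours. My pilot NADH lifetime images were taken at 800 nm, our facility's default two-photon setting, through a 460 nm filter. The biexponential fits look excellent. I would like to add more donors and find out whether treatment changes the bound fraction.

Change the wavelength before adding donors. Even undifferentiated keratinocytes contain abundant keratin, whose blue, roughly 1.5 ns emission overlaps mitochondria and fits convincingly as bound NADH. This worsens sharply from about 780 nm.

First, measure your cells and fibroblasts across 725–810 nm. Suspect keratin if only yours approach 1.5 ns. Next, image every donor at one setting within 720–750 nm, below that increase. Check by immunoblot whether nicotinamide changes keratin, and ideally compare keratin 5 knockdown with a non-targeting control. Describe the bound fraction as apparent, because shorter excitation may leave some interference.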